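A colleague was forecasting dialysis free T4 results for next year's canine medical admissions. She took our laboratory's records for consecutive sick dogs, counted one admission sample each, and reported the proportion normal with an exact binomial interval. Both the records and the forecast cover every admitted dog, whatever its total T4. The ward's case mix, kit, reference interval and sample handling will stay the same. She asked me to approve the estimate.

Sick dogs with normal total T4 nearly always have normal free T4. Pooled figures therefore flatter the euthyroid subgroup with low total T4, where limited, conflicting evidence allows 41% to 97% normal and a local check is needed. Her forecast, however, covers all admissions, just as her records do, under unchanged measurement conditions. The pooled proportion is the right one, and I approved it as written. As usual, low results during illness do not prove hypothyroidism, and recovered dogs can be retested two to four weeks after discharge.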